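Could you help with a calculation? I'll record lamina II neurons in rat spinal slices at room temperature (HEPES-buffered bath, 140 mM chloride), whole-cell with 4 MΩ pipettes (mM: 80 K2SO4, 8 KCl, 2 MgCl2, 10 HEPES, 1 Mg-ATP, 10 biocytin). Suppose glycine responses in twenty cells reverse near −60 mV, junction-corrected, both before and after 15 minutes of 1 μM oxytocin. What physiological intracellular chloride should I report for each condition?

The number comes from glycine opening anion channels whose current reverses near the chloride equilibrium potential. At room temperature, the Nernst equation gives an internal concentration of 140 × 10^(−60/58.5), or about 13 mM. What matters is where that chloride came from.

The neuron starts with a concentration set by its transporters and leaks. At break-in, its cytoplasm joins a vastly larger reservoir, and chloride exchanges through a 4 MΩ tip within a few minutes in cells this small. The pipette holds 8 mM chloride from KCl and 4 mM from MgCl2, totalling 12 mM. That predicts a reversal near −62 mV, essentially the value observed. The original somatic chloride has been replaced, and any that oxytocin subsequently causes the cell to gain or lose is largely offset by the pipette.

Chloride can also leave through KCC2, which can hold dendrites below the pipette concentration. Here, however, the reversal is no more negative than predicted, so there is no sign of such a gradient. Distal chloride may escape dialysis, but these responses do not reveal it.

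Other anions could carry some current, but sulfate permeates poorly and a HEPES bath leaves little bicarbonate. These contributions, along with activity corrections, might move the reversal by a few millivolts without restoring any information about the undisturbed cell.

No physiological chloride concentration can therefore be reported for either condition. The defensible statement is that glycine responses reversed near −60 mV before and after oxytocin, corresponding to about 13 mM and matching the imposed 12 mM. This does not show that oxytocin leaves native chloride unchanged. Measuring that calls for gramicidin perforated-patch recording, with high pipette chloride to expose accidental rupture. Extrusion capacity could be tested separately by imposing a larger chloride load and comparing somatic and dendritic reversals.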